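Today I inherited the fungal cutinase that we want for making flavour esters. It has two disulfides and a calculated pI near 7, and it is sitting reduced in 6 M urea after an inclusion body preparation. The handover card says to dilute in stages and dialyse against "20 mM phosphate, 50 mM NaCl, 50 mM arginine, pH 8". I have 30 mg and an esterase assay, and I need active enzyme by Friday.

My instinct is to weigh everything out and adjust to 8, but our arginine is the free base. If the card's writer added it to finished phosphate buffer, the real bath was around pH 10–10.5. That alkalinity might help keep folding chains apart, and I could lose the protection by making the meter agree with the card. The hydrochloride wouldn't raise the pH at all.

So I'll set the phosphate and salt to 8.0 first, stir in 8.71 g/L free base, and simply write down the cold reading. One portion stays untouched, while two get HCl to reach 9 and 8. There is little evidence on how widely the higher pH helps, so the cutinase may be fine at 8.

Three small bags, at no more than 0.5 mg/mL, will go into separate cold baths for 16 hours, then fresh buffer for six. I'll use fresh urea and avoid running longer, because alkali damages protein. After spinning, I'll assay all three at the same pH. The remaining stock goes wherever total esterase activity is highest.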